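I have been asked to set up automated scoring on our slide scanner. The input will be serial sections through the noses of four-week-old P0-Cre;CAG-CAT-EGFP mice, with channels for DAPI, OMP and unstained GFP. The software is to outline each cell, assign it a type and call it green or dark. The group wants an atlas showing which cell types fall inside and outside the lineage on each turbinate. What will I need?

My weak point is the word "outside". With this driver and age, native CAG-CAT-EGFP fluorescence misses receptor neurons that show up with ROSA26-lacZ and amplified staining. Scanning more cells would just repeat the omission, and bright glands nearby would not validate the neuronal signal. Nor would agreement from Wnt1-Cre with the same reporter. It might be CAG silencing, or weak GFP after fixation and decalcification, but I can't assume either.

First, I'll request P0-Cre × ROSA26-lacZ breeding, since this matters more than any software setting.

Second, I'll collect at four weeks and stain for β-galactosidase with tyramide amplification, plus OMP. Cre-negative tissue will go through the same run and set the classifier's threshold.

Third, I'll sample many labelled patches and inspect the double-positive cell bodies by eye. The neurons may be rare, and even this stain may not catch them all.

Fourth, labs don't all get the same result, so I need to see how our tissue behaves. I'll scan adjacent sections from several EGFP mice, one native and one with tyramide-amplified anti-GFP, including Cre-negative controls. If both give similar numbers of labelled neurons, I can skip GFP amplification. If staining gives clearly more, it goes into the pipeline. Neither outcome excludes partial silencing. If both give none, I can't separate silencing, failed recombination and real absence, and I'll depend on the ROSA26 series.

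Fifth, before accepting any empty category, I'll check that an early ubiquitous Cre makes the reporter visible in nearly all cells of that type at four weeks. That won't vouch for later recombination. If the atlas expands to late or inducible drivers, I'll validate at that stage and retain the ROSA26 comparison.

The legend will say "history of Cre activity", since labelling alone doesn't prove neural crest ancestry. I'll order the lacZ mice now and fill in the neuronal layer from them.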